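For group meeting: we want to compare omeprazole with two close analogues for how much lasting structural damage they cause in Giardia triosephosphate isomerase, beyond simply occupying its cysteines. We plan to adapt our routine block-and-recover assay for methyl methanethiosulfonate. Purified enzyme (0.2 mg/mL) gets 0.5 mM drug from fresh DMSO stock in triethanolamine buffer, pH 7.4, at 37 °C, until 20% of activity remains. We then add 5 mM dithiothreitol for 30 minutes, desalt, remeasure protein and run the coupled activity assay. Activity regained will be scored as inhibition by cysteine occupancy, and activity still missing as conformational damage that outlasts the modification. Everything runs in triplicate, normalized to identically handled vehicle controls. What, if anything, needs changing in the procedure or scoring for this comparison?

Let's see what the scoring needs. Handling losses have to be accounted for, the drugs have to be compared at similar inhibition, and the enzyme has to be free of drug when you reassay it. Vehicle controls and remeasuring protein cover the first, and stopping at 20% activity covers the second. Desalting removes free drug that might disturb the coupling enzyme. But removal of bound drug rests entirely on dithiothreitol working as it does in your routine assay.

With methyl methanethiosulfonate, you're removing a tiny methylthio group. Activated omeprazole also forms a disulfide, so reversal is plausible, but its adduct is bulky and could shield that bond within the folded protein. And the familiar disulfide chemistry comes from acid activation. During incubation at pH 7.4 with 0.5 mM drug, we can't assume every product is reducible.

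Would excess reductant settle it? You have about 7 µM subunits, so 5 mM is plenty, but excess doesn't guarantee access or break a nonreducible bond. Even a recovery plateau could just mean the accessible adducts have gone. Enzyme still carrying drug would then be scored as damage outlasting modification. Since the analogues could differ in how readily they come off, that could reverse your ranking, and neither triplicates nor vehicle controls would reveal it.

So we need to see removal directly. Counting free thiols would be ambiguous, because oxidation also changes that count.

I'd keep the procedure and add intact-protein mass spectrometry for each drug and vehicle, before dithiothreitol and on the final desalted sample, with no further reduction. Score missing activity as lasting conformational damage only where the enzyme has returned to its unmodified mass, or the loss clearly exceeds what the remaining modified dimers could explain. Otherwise, report it as inactivation not reversed by dithiothreitol.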